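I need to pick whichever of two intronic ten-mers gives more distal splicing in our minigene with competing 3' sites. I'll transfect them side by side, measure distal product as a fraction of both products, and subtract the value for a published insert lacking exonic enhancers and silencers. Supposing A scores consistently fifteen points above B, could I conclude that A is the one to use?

Uneven transfection is the usual worry, but your within-sample fraction corrects for how much reporter is expressed. More interesting is the lone control, since an active one understates effects, as when inactivated tetanus toxin itself weakens a fly larva's pheromone response, possibly through toxicity. Your insert might likewise harbour an intronic element that suppresses the proximal site, making real suppressors look inert.

That misleads only when the conclusion depends on where zero lies. Yours depends on A minus B, and the same control value comes off both, so it cancels.

So yes, you could choose A. Keep your single control, compare A directly with B across replicate transfections, and report that A gives fifteen points more distal use in this reporter.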